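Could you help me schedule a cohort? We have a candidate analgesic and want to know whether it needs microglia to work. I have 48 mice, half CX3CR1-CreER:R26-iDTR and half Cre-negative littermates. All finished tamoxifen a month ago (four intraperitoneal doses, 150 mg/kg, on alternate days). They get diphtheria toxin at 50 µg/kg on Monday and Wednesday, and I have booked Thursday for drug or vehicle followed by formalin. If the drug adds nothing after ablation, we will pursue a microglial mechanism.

Move Thursday's session to Saturday. Even a month after tamoxifen, the toxin will remove macrophages in the dorsal root ganglia. On Thursday, a drug acting through those cells could lose its effect and look dependent on microglia. By Saturday, which is day 3, their numbers should be restored while the cord still lacks most microglia.

1. Check the timing first, as little evidence supports it. Sample about six extra mice per point before toxin and on days 2, 3 and 4.
2. Give drug or vehicle, inject formalin and score on day 3. Beforehand, confirm that rotarod performance and baseline mechanical and thermal thresholds match the littermates.
3. Collect tissue straight after scoring. Count Iba1-positive cells in dorsal horn and lumbar ganglia, and F4/80-positive cells in paw skin. You need a depleted cord with control densities at both peripheral sites. A drop confined to phase two cannot replace these counts.

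Interpret a lost drug effect cautiously. Ablation may leave little licking to suppress, new macrophages may function abnormally, and brain microglia will be depleted too.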